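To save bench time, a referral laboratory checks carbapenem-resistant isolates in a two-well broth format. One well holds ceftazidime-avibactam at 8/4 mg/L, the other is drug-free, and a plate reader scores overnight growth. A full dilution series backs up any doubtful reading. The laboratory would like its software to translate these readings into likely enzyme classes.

A metallo-β-lactamase protects cells only if it hydrolyzes ceftazidime fast enough, which requires zinc. Ordinary broth appears to leave some strains short, although few have been examined. A clear well can thus contain a true producer, and a full dilution series inherits the same limitation. No fixed correction follows, because collections differ in how many carriers are hidden.

Program clear wells as "class B not excluded" for all species, triggering NDM, VIM and IMP PCR. Send positives for carbapenem inactivation with and without EDTA before invoking zinc, since a truncated gene can also leave the well clear.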